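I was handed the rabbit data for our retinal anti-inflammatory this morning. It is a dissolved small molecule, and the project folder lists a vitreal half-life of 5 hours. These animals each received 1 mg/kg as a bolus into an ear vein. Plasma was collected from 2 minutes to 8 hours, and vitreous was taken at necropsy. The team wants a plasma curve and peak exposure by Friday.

The dose went in through an ear vein. Had it gone into the vitreous, I would simulate both direct transfer and slow transit, because an intermediate stage on the way out can postpone the plasma peak by many hours. Evidence for that is mixed, so it would need checking with early and late samples.

Here the drug starts in blood, leaving no entry step to delay. I'll fit the ordinary intravenous model with proportional weighting, inspect the residuals to see whether it needs a peripheral compartment, and report the peak as dose divided by central volume.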